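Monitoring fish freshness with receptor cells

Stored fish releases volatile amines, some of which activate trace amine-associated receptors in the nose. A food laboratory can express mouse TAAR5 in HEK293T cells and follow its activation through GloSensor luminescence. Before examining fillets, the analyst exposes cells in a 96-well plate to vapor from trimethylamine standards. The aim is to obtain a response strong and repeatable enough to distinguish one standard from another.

Give particular care to the medium left over the cells. Start with 50 µL and use that amount for every standard, sample and blank. Nearly emptying the wells seems sensible, because the amine would arrive sooner and be diluted less. In this type of assay, however, a reduction to 20 µL can remove around two thirds of the peak. Shallow medium may stress the cells and holds less reporter substrate, neither of which enters a diffusion estimate. Unequal volumes could therefore make identical samples appear to differ in freshness.

Incubate the cells at 37 °C for two hours in CO2-independent medium containing 4% GloSensor reagent. With 50 µL in each well, lodge a 7 mm cotton ball above the surface and let the plate settle in the reader for 20 minutes. Wet the cotton with 150 µL of aqueous standard, beginning at 100 µM, and collect readings at five-second intervals for one hour. In a few wells, wet it with forskolin instead. Because forskolin does not evaporate, a signal warns that liquid is reaching the culture.

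These conditions have been characterized only narrowly, and an amine receptor deserves its own check. Prepare volumes 10 µL apart, including some greater than 50 µL if there is room beneath the cotton. Pair each with unstimulated wells filled to the same level, and subtract their signal point by point. Scale the differences so that the peak at 50 µL equals 100%, then compare peaks from three or more independent experiments. Examine the baselines as well, since low ones exaggerate fold changes.

Alongside this series, put forskolin straight into the medium, keeping its final concentration equal across volumes. If shallow wells again respond poorly, suspect cell condition or reporter performance. Adopt the best volume for all subsequent work, and repeat the series if you move to brief puffs, a humidified chamber or another reporter.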